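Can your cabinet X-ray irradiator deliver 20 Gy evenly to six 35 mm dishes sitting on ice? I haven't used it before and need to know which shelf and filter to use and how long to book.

Most cabinet irradiators can do this, and I'd book 45 minutes for a first run. I don't have your machine's model or calibration, though, so get the exact shelf and exposure time from its dose chart or the person who looks after it.

Six 35 mm dishes arranged in a ring span about 12 cm and all sit equally far from the beam centre, which helps even out the dose. Choose the closest shelf with a field at least 18 to 20 cm across, often 40 to 50 cm from the source. Use the turntable if there is one, or rotate the tray 180 degrees halfway through. Agreement within 5 to 10% is realistic.

Use the filter that the shelf was calibrated with, commonly 2 mm aluminium or about 0.3 mm copper for cells. Don't remove it to save time, as the calibration will no longer apply. At a typical 1 to 2 Gy per minute, 20 Gy takes 10 to 20 minutes. Add up to 30 minutes to the booking if the tube needs warming up, and book 90 minutes in total if the machine only manages 0.5 Gy per minute.

The easy thing to miss is that ice raises the cells towards the source. Being 5 cm higher at a nominal 40 cm adds about 30% to the dose. Use a shallow tray of level, packed ice with a thin plastic sheet on top, and lower the shelf until the cells sit at the calibrated distance. If the shelves are fixed, multiply the time by the square of the actual distance over the calibrated distance. Calibrated radiochromic film under dummy dishes will confirm both dose and evenness.

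Put 2 ml of medium in every dish, leave the lids on and chill for 10 minutes beforehand. Adding 20 mM HEPES helps hold the pH, and your unirradiated controls should spend the same time on ice.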